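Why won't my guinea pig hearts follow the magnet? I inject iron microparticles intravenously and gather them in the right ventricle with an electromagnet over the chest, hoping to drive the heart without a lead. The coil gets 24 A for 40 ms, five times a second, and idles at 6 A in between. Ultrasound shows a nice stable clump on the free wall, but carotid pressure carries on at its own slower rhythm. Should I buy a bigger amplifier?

The 6 A idle is the thing to change. It keeps your clump in place, but even a modest holding current can nearly abolish capture. The heart seems to respond to rapid deformation, which loose particles deliver by coming free and striking the wall again. Yours stay pinned, so a bigger amplifier would probably just press them harder.

Use steady current only for collection, during injection and for 30–60 seconds afterward. Then apply square pulses at twice that current for 40 ms, with 160 ms at zero. Confirm the zero with a current probe, and use a low-coercivity core so that the field vanishes too. Don't shorten the gap to save particles, since that also defeats pacing.

Some of the clump will wash away, and you should accept that. In a small heart, expect capture for seconds. Count it on carotid pressure, because the pulses distort the ECG.

The impact explanation is inferred, and these starting values come from rats. To check it in your preparation, drop the idle to zero without reinjecting. If beats start following, the waveform was at fault.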